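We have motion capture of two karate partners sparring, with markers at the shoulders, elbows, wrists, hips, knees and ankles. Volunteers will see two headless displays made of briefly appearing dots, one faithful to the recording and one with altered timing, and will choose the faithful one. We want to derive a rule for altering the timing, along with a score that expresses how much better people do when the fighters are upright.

Write joint j's recorded position as xⱼ(t) and its displayed position as xⱼ(t + dⱼ).

If a limb's joints share one offset, that limb performs a real movement, merely early or late. Both alternatives then plausibly look human, and inversion harms them similarly. Shifting whole limbs therefore seems configural yet yields roughly equal thresholds.

For only the target to look human, **the offsets must differ within each limb**.

Now set their size. Segments of duration S, about 1.5 seconds, shifted inside a window W have W − S of freedom. Defining k = (W − S)/S puts the offsets between −kS/2 and +kS/2. Draw three uniformly, and call them a, b and c.

Show three randomly chosen limbs in every figure. Give each scrambled limb a fresh permutation of (a, b, c), so all have the same mean offset. A control assigning (a, a, a), (b, b, b) and (c, c, c) also uses each offset three times, matching the total perturbation.

Find k at 75 percent correct separately for each orientation, inverting both alternatives together. The score R = k(inverted)/k(upright) should be near two, and near one for the control. The evidence is narrow, so pilot both versions before extending this to walkers, lone figures or continuously visible dots.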